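**Extract adipocyte histones without isolating nuclei**

In primary human fat cells, the usual approach of isolating nuclei before acid extraction gives yields that vary between tissue samples, which can waste a scarce specimen. Extracting whole cells directly in sulfuric acid gives two to three times as much protein, and gel staining puts histones at roughly two-thirds of it. Use direct extraction: it takes fewer steps and recovers essentially all H3 and about 70% or more of H2B.

The likely reason for the gain is that histones are lost during nuclear isolation. The protocols also differ in acid strength, so this isn't a like-for-like test of that step alone. The extract probably stays histone-rich because acid does much of the purifying: it dissolves histones and precipitates most nonbasic proteins.

**Procedure**

1. Drain the medium from 9–10 mL of isolated, washed adipocytes.
2. Add 0.33 M (0.66 N) H₂SO₄. One packed-cell volume is a starting guess, so confirm it with the recovery check below.
3. Homogenize immediately with five Dounce strokes.
4. Spin at 250 × g for 10 minutes and remove the floating oil.
5. Keep both the pellet and the aqueous layer, resuspend them together, and transfer them to a clean tube.
6. Rotate slowly for 2 hours at 4°C.
7. Spin at 100,000 × g for 60 minutes at 4°C and keep the supernatant.
8. Add trichloroacetic acid to a final concentration of 25% and leave on ice overnight.
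9. Repeat the high-speed spin and wash the pellet four times with ice-cold acetone. Expect roughly 100 µg of protein.

When first setting the acid volume or changing starting material, immunoblot whole cells and extract for H3 and H2B, loading equal cell equivalents rather than equal protein. Include H1, H2A or H4 if your conclusions depend on recovering them fully.

**How far it holds**

These expectations apply to abdominal subcutaneous adipocytes from women without diagnosed type 2 diabetes, isolated with collagenase and rested overnight. The yield advantage is relative to pelleting nuclei through a sucrose/NP-40 cushion. Check before relying on the method for smaller samples, other species or fat depots, or intact or frozen tissue.

The extract contains all five histone families, but other proteins share some of their gel bands, so Coomassie staining can overstate purity. For comprehensive modification mapping, check peptide coverage, especially of the H3 tail, where signals can be weak. If coverage falls short, try chromatographic separation of the extract first.

Nuclear isolation is still right when you need a nuclear fraction. For histones, default to homogenizing whole adipocytes in acid and removing the oil afterwards.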